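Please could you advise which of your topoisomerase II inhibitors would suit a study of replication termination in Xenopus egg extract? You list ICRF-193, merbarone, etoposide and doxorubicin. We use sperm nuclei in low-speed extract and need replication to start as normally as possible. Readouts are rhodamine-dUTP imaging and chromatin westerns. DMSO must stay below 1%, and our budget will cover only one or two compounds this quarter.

ICRF-193 is the best fit, and is the only one you need to start. It traps topoisomerase II as a closed clamp on DNA with little direct breakage, and is well established in egg extract, where it permits bulk replication while delaying completion and blocking decatenation.

Prepare a 10 to 20 mM stock in DMSO, subject to the datasheet's solubility limit, and freeze single-use aliquots. Try 10, 25 and 50 µM, with DMSO matched at 0.5%. Add it once nuclei have formed, usually at 25 to 30 minutes, because earlier inhibition can disturb sperm chromatin remodelling and nuclear assembly.

Total rhodamine-dUTP incorporation may look nearly normal, as little DNA remains unreplicated at termination. Short late pulses are more informative, together with blots for persistent Cdc45, PCNA and Mcm7 on chromatin from about 45 to 120 minutes. Include an early sample to confirm normal Cdc45 loading.

If you buy a second compound, choose etoposide only if you want a DNA damage comparison, since its breaks activate the checkpoint and can suppress origin firing. Add it after assembly too, as dosing with the sperm can stunt nuclei and reduce binding of the initiation kinase Cdc7. This may not hold in every extract, so check nuclear size and chromatin-bound Cdc7 against vehicle. Merbarone inhibits catalysis without the same clamp, making it a useful mechanistic comparison, but it is less potent and less well characterised in extract. Avoid doxorubicin, which intercalates, disrupts nuclear assembly and fluoresces in the rhodamine channel.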